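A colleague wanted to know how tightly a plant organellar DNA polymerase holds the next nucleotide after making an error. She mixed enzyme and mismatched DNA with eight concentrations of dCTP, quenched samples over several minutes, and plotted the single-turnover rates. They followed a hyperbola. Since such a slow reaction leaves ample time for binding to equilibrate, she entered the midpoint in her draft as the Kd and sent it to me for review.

The entry should read Km until binding has been measured independently. Even with rapid release, the midpoint can lie severalfold to roughly tenfold above the net Kd. A second, loosely bound nucleotide may speed chemistry after the active site has filled, without visibly spoiling the hyperbola.

I would ask her to attach a fingers-domain fluorophore, confirm normal activity and fidelity, and titrate dCTP into enzyme with excess dideoxy-terminated DNA. She should begin far below her midpoint and correct for dilution and inner-filter absorption.

Stopped-flow rates at constant free magnesium, fitted to kobs = kclose[N]/(Kground + [N]) + kopen, provide a check. Here [N] is dCTP concentration and Kground describes binding before closure. Kground/(1 + kclose/kopen) should reproduce the titration, and release into an unlabelled enzyme–DNA trap should reproduce kopen.

Because the blocked primer may alter binding, she should repeat the stopped-flow series with extendable DNA and fit everything globally with matching quench data. A second site belongs in the model only if simpler schemes fail, since it has only been inferred for one polymerase and one mismatch.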